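Bright marker staining in engineered T cells is easily misread as proof that they carry their new receptor. Even when both come from one transcript, the receptor can be nearly absent, for unknown reasons. Evidence of an early step cannot guarantee the finished product.

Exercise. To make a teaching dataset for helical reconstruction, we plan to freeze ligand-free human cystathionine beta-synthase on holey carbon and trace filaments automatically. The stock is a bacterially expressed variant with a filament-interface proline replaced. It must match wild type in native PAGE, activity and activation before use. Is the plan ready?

Solution. Indirect signs are standing in for a finished structure, and they can persist when a later step fails. Gel and activity correspond to the marker, and filaments to the receptor. Because dimers alone are active and activatable, the plan may overestimate assembly and leave the class nothing to trace.

It is not ready. On limited evidence, such a variant can look biochemically normal yet freeze almost wholly as dimers. Take its interface position as the warning, strengthened if it melts below wild type. Screen with dimer-sized blob picking first, using a box 1.5–2 times the longest axis and no helical symmetry. Freeze wild type under identical conditions, and teach with the variant only if filaments appear.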